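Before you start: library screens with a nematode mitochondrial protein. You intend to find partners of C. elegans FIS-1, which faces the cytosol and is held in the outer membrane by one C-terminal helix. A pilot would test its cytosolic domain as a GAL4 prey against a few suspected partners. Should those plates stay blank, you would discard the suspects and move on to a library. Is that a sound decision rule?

A tail-anchored protein can give selective signals in ordinary GAL4 two-hybrid, and trimming it can erase them. Lettuce LsNAC069 does exactly this: fragments without the anchor region miss even partners confirmed in plant cells. If that region works by bringing partners together at a membrane, a soluble fragment would lose that help however well it folded. FIS-1 is a very different protein, so treat its dependence on the anchor as something to measure.

Fuse the activation domain to the N-terminus of full-length FIS-1, keeping the native stop. Build a second prey that ends just before the helix. Use full-length baits with N-terminal GAL4 domains, removing any cleavable signal peptide. Score histidine and adenine selection beside empty-vector and unrelated-protein controls, and blot for expression.

When only the anchored prey grows and the deletion is expressed, the signal requires the anchor region. When neither grows, try an anchorless partner or split-ubiquitin. Check hits by co-localization and reciprocal co-immunoprecipitation. Retain the suspects, and postpone the library until the pilot includes both forms of FIS-1.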